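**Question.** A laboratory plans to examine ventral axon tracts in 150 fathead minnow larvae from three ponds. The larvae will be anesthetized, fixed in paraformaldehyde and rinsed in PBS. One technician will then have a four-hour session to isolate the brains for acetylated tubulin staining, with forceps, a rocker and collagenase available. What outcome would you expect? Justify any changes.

**Model answer.** The plan stabilizes many specimens and then needs to dismantle them quickly. These aims can conflict, because chemically joining proteins probably makes connective tissue less digestible.

The collagenase therefore can't be relied on after paraformaldehyde. Falling back on forceps, at perhaps five minutes each, would yield about fifty brains, leaving two thirds unexamined.

I would change the fixative. In zebrafish larvae, 2% trichloroacetic acid followed by brief digestion frees intact brains in bulk, with good tubulin staining but poor bright-field detail. Minnows need testing first. Fix a few overnight at 4°C in the acid in PBS with 1% Triton X-100, wash, and rock in 1 mg/mL collagenase for 10–20 minutes. Wash as they begin to break up, and swirl gently. Scale up only if the pilot gives whole brains with uninterrupted tracts.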